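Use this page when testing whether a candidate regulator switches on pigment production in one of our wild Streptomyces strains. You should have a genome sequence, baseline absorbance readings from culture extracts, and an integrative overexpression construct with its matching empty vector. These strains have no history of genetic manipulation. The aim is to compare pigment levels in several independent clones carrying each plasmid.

Whether a conjugation produces any clones can hinge on the agar beneath it, and without clones there is no pigment comparison.

1. Plate each plasmid's first mating on both soy flour mannitol and casein starch agar, with 10 mM MgCl₂ throughout. The latter contains, per liter, 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar at pH 7. The standard soy plates can fail outright despite normal growth. How often this happens is unknown, which is why you run the pair.

2. Deliver the plasmids from S17-1 as well as ET12567/pUZ8002. Automatically avoiding a methylating donor can cost you nine tenths or more of your potential clones.

3. Apply selection after 14–20 hours at 30 °C, and allow a minimum of ten days so that slow colonies appear.

4. Pick smooth, shiny colonies too. Magnesium can suppress their sporulation, which should return on selective agar without added magnesium or calcium.

5. Establish integration by PCR, then measure pigment in regulator and empty vector clones grown in one common medium, so that culture conditions cannot explain a difference.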